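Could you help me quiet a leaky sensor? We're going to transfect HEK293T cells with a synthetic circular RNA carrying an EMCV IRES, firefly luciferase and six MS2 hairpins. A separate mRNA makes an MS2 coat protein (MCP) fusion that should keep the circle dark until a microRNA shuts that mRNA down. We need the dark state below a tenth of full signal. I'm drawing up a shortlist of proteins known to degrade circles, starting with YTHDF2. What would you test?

Widen the shortlist to include CNOT7 and DCP1A, and try those first. Their links to deadenylation and decapping make them look irrelevant to an RNA without ends, but in cultured human cells either can be tethered to push a synthetic luciferase circle below a tenth of its normal output. A list limited to circle-degrading proteins would miss both.

1. Prepare capped, tailed mRNAs for MCP joined to CNOT7, DCP1A, YTHDF2 and Flag. Leave out the microRNA sites for now, so that you measure repression alone.
2. Transfect each with your circle and a hairpin-free Renilla circle, using 75 ng, 12.5 ng and 12.5 ng respectively per well of a 96-well plate. Repeat with your circle's hairpins removed.
3. Two days later, calculate leak as firefly/Renilla divided by the average for Flag-MCP. Inactive CNOT7 retains repression, so it would understate full signal.
4. If raw light also drops without hairpins, use less effector and assess toxicity.

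Take the fusion with the least leak whose effect requires the hairpins, add the microRNA sites to its mRNA, and measure the finished sensor's dark and lit states.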